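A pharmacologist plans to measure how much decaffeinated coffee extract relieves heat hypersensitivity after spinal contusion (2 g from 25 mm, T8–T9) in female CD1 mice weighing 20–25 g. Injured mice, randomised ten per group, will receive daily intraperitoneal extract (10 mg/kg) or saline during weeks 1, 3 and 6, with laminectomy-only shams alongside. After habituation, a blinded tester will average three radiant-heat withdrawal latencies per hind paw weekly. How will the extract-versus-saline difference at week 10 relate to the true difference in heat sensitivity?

The radiant-heat test warms the sole of a resting mouse's hind paw and times how long the animal takes to pull it away. A hypersensitive mouse responds at a lower skin temperature, so its latency is shorter, and relief appears as a return towards the sham value. The mouse must be able to rest its paw on the glass and lift it, so it is reasonable to ask whether a spinal injury could make latency reflect weakness.

For that to distort this comparison, the mice would need to be too impaired at week 10 to place or lift their paws promptly, or the extract would need to leave one group appreciably slower to move. A 2 g weight dropped from 25 mm gives a relatively mild contusion, after which mice generally regain weight-bearing plantar stepping within the first few weeks. The lumbar circuits that flex the leg lie below T8–T9 and remain intact. Lifting a paw also takes only a fraction of a second, whereas the latency consists mostly of several seconds of skin warming, so residual clumsiness adds little.

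Both injured groups receive the same impact and are randomised, so any small motor delay should largely cancel in the difference. The last injection comes four weeks before this measurement, which excludes acute sedation. The shams provide a further check, because weakness would lengthen latencies, whereas hypersensitivity makes injured saline mice withdraw sooner than shams. Habituation, blinding and averaging limit handling effects, observer bias and trial noise.

The week 10 extract-versus-saline difference should therefore be a fair estimate of the true difference in heat sensitivity, subject to the ordinary sampling error of ten mice per group. Longer latencies in the extract group would indicate reduced heat hypersensitivity that outlasts dosing, and their distance from the sham value would show how complete the relief is.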